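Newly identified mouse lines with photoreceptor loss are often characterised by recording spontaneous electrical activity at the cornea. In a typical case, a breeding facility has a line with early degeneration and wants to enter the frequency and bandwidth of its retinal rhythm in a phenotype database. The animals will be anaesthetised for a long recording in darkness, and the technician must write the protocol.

Use intraperitoneal ketamine (87.5 mg/kg) with xylazine (10 mg/kg), adding 10% ketamine doses before an hour elapses. Urethane lasts longer but can reshape the rhythm being catalogued. In rd1 mice it produces a peak near 7-8 Hz, about 1 Hz wide. Ketamine/xylazine gives 10-15 Hz, about 5 Hz wide, consistent in frequency with isolated retina even during paralysis and ventilation. The evidence is limited and may not transfer exactly to a new line, so check the frequency in isolated retina and compare lines only under the same anaesthetic.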